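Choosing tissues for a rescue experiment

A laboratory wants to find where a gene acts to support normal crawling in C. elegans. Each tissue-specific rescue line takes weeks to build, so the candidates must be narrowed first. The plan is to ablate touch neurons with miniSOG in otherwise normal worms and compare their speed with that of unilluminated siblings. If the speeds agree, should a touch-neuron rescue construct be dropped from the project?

Both speeds come from transgene carriers, so any shared defect disappears in the comparison. Worms with touch-neuron miniSOG can crawl poorly even in darkness, and a match could therefore eliminate the right tissue. The evidence is limited to one strain, and results vary among laboratories, so measure your own baseline. Track dark carriers beside transgene-free siblings and wild type, using undisturbed hermaphrodites on food. Drop the construct only when these match and light alone has no effect. If dark carriers lag, keep it until another line or acute silencing settles the question.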